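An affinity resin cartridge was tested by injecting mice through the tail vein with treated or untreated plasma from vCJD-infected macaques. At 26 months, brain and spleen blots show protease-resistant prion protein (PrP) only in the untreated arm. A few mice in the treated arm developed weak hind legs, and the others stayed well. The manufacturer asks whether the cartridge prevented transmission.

**1. Are the healthy survivors uninfected?**

That remains unknown. Abnormal PrP may show only on spinal cord immunohistochemistry, so stain cervical, thoracic and lumbar cord from every mouse, alongside aged uninfected controls.

**2. Would negative staining clear the weak mice?**

No. Transmissible disease can lack detectable abnormal PrP, so unexplained signs or lesions count as suspected cases. Plasma appears to favour both hidden forms.

**3. How should protection be reported?**

Calculate 1 − (treated attack rate ÷ untreated attack rate) for blot positives, then add stain positives, then suspected cases. Falling protection suggests breakthrough.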